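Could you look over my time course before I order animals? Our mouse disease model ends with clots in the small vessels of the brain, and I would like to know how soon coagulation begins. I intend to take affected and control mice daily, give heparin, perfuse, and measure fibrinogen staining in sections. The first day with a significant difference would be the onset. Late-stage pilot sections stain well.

That design dates stable deposition, which may lag onset by days. The first coagula can be mobile and short-lived, so heparin and flushing would probably erase them. Perfusing the controls identically cannot reveal this.

Add live imaging of both groups at the earliest times, without heparin. Give 100 µL of green fluorescent fibrinogen (1.5 mg/mL) intravenously 48 and 24 hours ahead, and label plasma with 2% Evans blue (4 mL/kg intraperitoneally). Thin the skull with pauses and irrigation. Take two-photon stacks at four to six sites and recordings lasting 15–45 minutes.

Score bright moving aggregates apart from stationary plugs, and note dark segments without flow. Compare groups with the mouse as the replicate. Then perfuse and stain the same brains. Evidence for washout is indirect, so check whether coagula seen alive are missing from your sections.

Give one date for the first coagula and another for deposits that survive perfusion, sampling earlier if your first session is positive. Imaging covers only superficial cortex, so keep sections for deeper regions.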